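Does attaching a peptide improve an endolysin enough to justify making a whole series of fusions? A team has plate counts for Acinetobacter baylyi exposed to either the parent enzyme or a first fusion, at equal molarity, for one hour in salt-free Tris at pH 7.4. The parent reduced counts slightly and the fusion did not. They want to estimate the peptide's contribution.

Each enzyme's kill is log10(control/survivors). Subtracting cancels the shared control, leaving the peptide's contribution as D = log10(parent survivors/fusion survivors). Buffer effects cancel only if both proteins respond alike. They need not: Tris at pH 7.4 may suit a parent while masking its fusion, so D can change sign elsewhere.

Therefore, determine D in HEPES and Tris, at pH 7.4 and 8.0 apiece, sampling from zero to twelve hours and checking that untreated cells survive. Such preferences are too poorly documented to predict, so judge the peptide from the full table.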